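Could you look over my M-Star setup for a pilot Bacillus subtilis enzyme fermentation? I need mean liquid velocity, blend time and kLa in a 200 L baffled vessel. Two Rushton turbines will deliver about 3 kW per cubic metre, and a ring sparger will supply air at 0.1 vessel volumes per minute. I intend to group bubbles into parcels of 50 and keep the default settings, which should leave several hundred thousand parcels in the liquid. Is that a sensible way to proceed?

Yes, it is. Parcels cause trouble when the bubbles are what moves the liquid. M-Star gives a parcel of N bubbles N^n times a single bubble's force, with n = 0.5 by default. In a pilot airlift, that costs parcels of 50 about half the mean velocity, with little sign of it in kLa.

Your turbines, however, supply 3 kW per cubic metre, far more than such gentle aeration contributes. The flow is dominated by the impellers, and parcel size has little effect on it provided enough parcels are tracked. I would work in the ordinary way.

1. Set up the turbines, sparger and parcels as you describe.
2. Run until the flow and gas holdup settle, and confirm that parcels populate the aerated regions well.
3. Average velocity and kLa over the settled period.
4. Add a tracer pulse to obtain blend time, and compare the outputs with any vessel data you normally use.

Go ahead with parcels of 50 and the default coupling.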